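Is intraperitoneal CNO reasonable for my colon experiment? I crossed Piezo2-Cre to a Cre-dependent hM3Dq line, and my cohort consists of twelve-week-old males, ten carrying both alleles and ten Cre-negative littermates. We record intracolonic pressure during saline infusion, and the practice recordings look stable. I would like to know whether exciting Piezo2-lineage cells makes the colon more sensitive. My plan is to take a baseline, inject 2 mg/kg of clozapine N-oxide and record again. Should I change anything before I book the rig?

Your plan is suitable, so go ahead. This cross has a serious hazard in females, in which ordinary CNO doses cause labored breathing or death, and neither dilution nor intrathecal delivery has provided a usable dose. Work in females calls for confining the receptor to colonic afferents with a virus. Your cohort is all male, however, and males of this cross tolerate 1–3 mg/kg intraperitoneally. You have no need to add surgery and a two-month wait.

1. Confirm each animal's identity and genotype against the colony records, and have a colleague code the cages so that you record blind.
2. Habituate the mice to handling and to the rig, because stress can change visceral responses.
3. Record baseline pressure, keeping catheter position and infusion rate the same for every animal.
4. Weigh each mouse and inject 2 mg/kg CNO intraperitoneally. With a 0.2 mg/mL solution, that is 10 µL per gram, or 250 µL for a 25 g mouse.
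5. Treat the Cre-negative littermates identically. They will reveal any effect of CNO itself or of repeating the infusion.
6. Watch the animals as you would after any injection, and record again within one to two hours, using the same delay throughout.
7. Calculate each mouse's change in pressure amplitude from baseline, and compare those changes between genotypes. The mouse is the unit of analysis, so average the contractions within each recording first.

A larger increase in the double-transgenic group would support sensitization. Describe it as an effect of activating the Piezo2 lineage in males, since the receptor is present well beyond the neurons that supply the colon. The guidance on dose and timing rests on limited evidence, so check in your first few animals that the response is present at your chosen recording time.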